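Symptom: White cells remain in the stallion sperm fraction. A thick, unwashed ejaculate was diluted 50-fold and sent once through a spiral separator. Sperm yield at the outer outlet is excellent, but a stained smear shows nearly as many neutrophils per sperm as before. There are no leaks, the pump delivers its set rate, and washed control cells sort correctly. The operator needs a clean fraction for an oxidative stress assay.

Most people first adjust the flow rate, reasoning that such a dilute sample must behave like buffer. Leave it at the washed-cell setting. Gel-like material may survive dilution and crowd large cells off the inner wall without moving the sperm. A viscosity calculated from the dilution factor would miss this. The remedy to try is repeated passage, which first conditions the fluid and only afterward cleans it.

1. Let some of the original semen drip from a pipette. A thread over 4 cm indicates high viscosity, and 2-4 cm can also interfere. At 2 cm or less, look for another fault.
2. Prepare a fresh 50-fold dilution for diagnosis, with fluorescent 10-µm beads standing in for neutrophils and 6-µm beads for sperm.
3. Check the volume. Four passes reduce 80 mL to roughly 5 mL, which must be more than the system's dead volume. Disconnect parallel chips if they hold too much.
4. Run the sample, throw away the inner collection, and feed the outer collection back in. Budget for four passes, and do not give up if the first two look useless.
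5. Count sperm and large beads at each stage. Overall carryover is the product of the bead fractions kept in the individual passes. Do not raise the first fraction to the fourth power. That can suggest that about half will remain, when restored focusing may leave only a few percent or less.
6. Look for the large-bead stream to reappear at the inner wall, and end the run when the assay's purity requirement is met. Expect a modest loss of sperm.
7. If the stream stays displaced, use a greater dilution or prewash the semen.

The gel explanation is unproven, and neither the grades nor the pass count is validated for horses. Repeat the smear on the final fraction to confirm neutrophil removal. Dead and immotile sperm will still be present.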